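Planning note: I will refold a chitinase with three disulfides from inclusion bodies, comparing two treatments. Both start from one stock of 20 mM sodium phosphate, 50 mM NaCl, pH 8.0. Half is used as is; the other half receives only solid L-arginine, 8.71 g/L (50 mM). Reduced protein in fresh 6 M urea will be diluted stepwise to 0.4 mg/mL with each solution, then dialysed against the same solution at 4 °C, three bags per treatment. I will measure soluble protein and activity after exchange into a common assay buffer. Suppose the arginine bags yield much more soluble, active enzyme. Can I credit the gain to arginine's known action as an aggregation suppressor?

To credit arginine, I need the two solutions to differ in nothing else that matters for folding. Protein concentration, urea carryover and temperature are matched, and exchange into a common buffer should remove any direct effect on the assay. Three bags each should be adequate for a large difference.

That leaves what the solid does to the buffer. My 8.71 g/L at 50 mM corresponds to 174.2 g/mol, so I am adding the free base, with no pH adjustment. Phosphate at pH 8.0 is already about nine-tenths dibasic, leaving only around 2 mM of the acidic form to donate protons. Protonating about 2 mM of my 50 mM arginine, whose amino group has a pKa near 9, gives a base-to-acid ratio of roughly 24 and a pH near 10.4. Dialysis against the same solution will hold it there.

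Could two or more pH units produce a large gain on their own? With three disulfides to form from reduced protein, they easily could. Cysteine thiols have pKa values around 8.5, so I would move from mostly thiol to mostly thiolate, speeding both oxidation and the reshuffling of wrong pairings. The protein would also become more negatively charged, which could itself suppress aggregation. Meanwhile, 50 mM is well below the several hundred millimolar usually used for arginine's effect. The final buffer exchange cannot undo differences in how the protein folded.

As planned, I could not credit the gain to aggregation suppression by arginine, because there is a serious risk that pH caused it. I will titrate the arginine solution back to pH 8.0 with HCl and confirm that both solutions match at 4 °C before refolding.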